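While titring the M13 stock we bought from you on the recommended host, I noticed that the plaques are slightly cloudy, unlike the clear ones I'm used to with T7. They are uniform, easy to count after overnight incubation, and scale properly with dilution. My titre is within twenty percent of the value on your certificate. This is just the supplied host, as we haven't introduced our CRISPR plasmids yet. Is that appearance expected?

Yes, slightly cloudy plaques are exactly what you should see with M13. T7 lyses its host and leaves a clear hole in the lawn, whereas M13 is released from living cells. Infected cells keep growing, only more slowly than their neighbours, so each plaque is a thinner patch of bacteria.

Uniform plaques that scale with dilution indicate a well-behaved assay, and a titre within twenty percent of the certificate is within normal plating variation. You can use the stock as it is.

When you introduce your CRISPR plasmids, titre on a matched non-targeting control alongside the targeting strain, and calculate efficiency of plating from that pair. Keep any selection needed for the host's F′, because M13 requires the F pilus and losing it can look just like CRISPR immunity.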